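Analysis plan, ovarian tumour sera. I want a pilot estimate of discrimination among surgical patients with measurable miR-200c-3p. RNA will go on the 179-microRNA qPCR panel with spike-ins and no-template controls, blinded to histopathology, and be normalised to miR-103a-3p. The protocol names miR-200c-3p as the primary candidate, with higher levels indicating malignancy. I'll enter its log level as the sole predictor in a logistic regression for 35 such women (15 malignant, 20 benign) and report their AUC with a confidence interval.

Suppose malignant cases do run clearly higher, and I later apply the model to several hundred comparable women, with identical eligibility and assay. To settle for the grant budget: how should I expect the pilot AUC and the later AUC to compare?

I'm fitting and evaluating on the same 35 women, so could overfitting inflate the AUC? With one predictor and a positive slope, logistic regression ranks the women exactly as their normalised marker levels do, and AUC depends only on that ranking. The marker and direction were specified beforehand, so the other panel assays add no selection advantage. Fitting could flatter me only by reversing the direction, which clearly higher malignant values exclude. Predicted probabilities may be overfitted, but that doesn't affect AUC.

What else differs between cohorts? Requiring measurable miR-200c-3p restricts the population, but it does so identically in both. A uniform assay shift would preserve ranks, although variation between later batches could add noise. That would need to approach the spread between patients to matter much, which seems unlikely with the same normalised assay.

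I would budget for a later AUC about the same as the pilot's, with no overfitting discount. Sampling error is the main uncertainty: a pilot AUC of 0.80 would carry a rough 95% margin of ±0.15, narrowing to about ±0.05 with 300 women. The later value could fall on either side, so I would size the study to remain useful toward the pilot interval's lower end.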